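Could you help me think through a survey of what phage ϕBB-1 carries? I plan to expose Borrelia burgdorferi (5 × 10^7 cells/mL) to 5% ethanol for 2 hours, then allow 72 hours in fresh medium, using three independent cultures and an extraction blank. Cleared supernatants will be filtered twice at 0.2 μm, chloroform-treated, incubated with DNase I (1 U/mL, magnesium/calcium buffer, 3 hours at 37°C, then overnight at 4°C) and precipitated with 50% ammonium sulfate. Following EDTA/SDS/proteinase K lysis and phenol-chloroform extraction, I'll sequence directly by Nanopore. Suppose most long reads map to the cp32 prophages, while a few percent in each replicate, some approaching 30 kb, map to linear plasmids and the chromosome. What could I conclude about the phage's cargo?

Capsids shield DNA from DNase, while filtration removes cells and chloroform disrupts membrane vesicles. Could DNA from lysed bacteria still survive? Your cultures contain roughly a microgram per mL at most, and one unit of DNase digests about that much in ten minutes under ideal conditions. Three hours with magnesium and calcium leaves a wide margin, and remnants should be short. Reads approaching 30 kb instead fit a phage head sized for cp32.

You could reasonably conclude that ϕBB-1 mainly packages cp32s and reproducibly carries a small share of linear plasmid and chromosomal DNA. That makes it a plausible generalised transducing phage, though demonstrating transfer would require recipient cells.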